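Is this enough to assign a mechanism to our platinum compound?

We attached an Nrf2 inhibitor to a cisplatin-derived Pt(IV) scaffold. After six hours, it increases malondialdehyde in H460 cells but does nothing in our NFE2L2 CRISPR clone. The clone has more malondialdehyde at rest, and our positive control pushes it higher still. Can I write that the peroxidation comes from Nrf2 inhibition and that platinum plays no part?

For now, write only that the response is absent in the clone. Deleting Nrf2 removes your target, but it may also weaken the reducing supply that unpacks your prodrug. Either would flatten the response, even with raised resting malondialdehyde and a working positive control.

Run five dose-matched arms per genotype: vehicle, prodrug, free ligand, free cisplatin, and the two free agents together. If the clone responds to cisplatin, which bypasses reduction, suspect poor prodrug entry or activation. Ligand-free Pt(IV) won't serve, as it also needs reducing.

Then do the experiment that decides it. At six hours and a few later times, measure whole-cell platinum and DNA-bound platinum. The first gives uptake, and the second divided by the first estimates release. A lower ratio despite equal uptake indicates an activation defect. Matching uptake and release, given your headroom, supports Nrf2 dependence.

Neither low nor normal glutathione answers this, since cells can reduce Pt(IV) through protein cysteines. Labs disagree about which reductants matter, so test whether your complex is affected.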